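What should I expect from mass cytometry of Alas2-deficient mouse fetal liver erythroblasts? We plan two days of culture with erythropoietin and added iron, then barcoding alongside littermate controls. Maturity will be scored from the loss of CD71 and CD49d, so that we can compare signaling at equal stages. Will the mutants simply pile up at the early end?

Your score combines two proxies that the same perturbation could distort, and combining them doesn't cancel a common bias. Drug formulators meet this when three physical tests approve a milled powder that has lost much of its drug, because none measures content.

Your unmeasured quantity is stage itself. In human ALAS2-mutant HUDEP-2 cells, both markers can decrease while morphology lags. I'd suspect, without knowing for mice, that your mutants could land misleadingly late.

Don't take the markers' agreement as proof. Set aside cells for May-Grünwald-Giemsa cytospins, and decide who is ahead by blind scoring of size and chromatin condensation. Try 1 mM 5-aminolevulinic acid, which should relieve a heme-dependent lag. Then replace marker-matched gates with an earlier control harvest, morphologically no older than the mutants.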